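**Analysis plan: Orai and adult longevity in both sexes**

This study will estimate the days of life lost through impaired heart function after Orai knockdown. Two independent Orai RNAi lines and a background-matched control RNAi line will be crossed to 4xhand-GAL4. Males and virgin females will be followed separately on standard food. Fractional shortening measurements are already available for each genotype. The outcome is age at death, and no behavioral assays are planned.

**Primary comparison.** The estimate will come from knockdown and control flies whose wings are removed on the day of eclosion. Orai knockdown with this driver damages wings, probably because hand is expressed in the wing hearts, and affected flies may become trapped. Control RNAi flies do not share that risk, so intact animals can show a deficit around two and a half times as large.

**Enrollment.** Age will run from each adult's eclosion, allowing for delayed emergence. We will separate the sexes, record wing damage by genotype, and allocate flies to wingless or winged groups regardless of appearance. Enrolling only normal-winged flies could favor weak knockdown.

**Handling.** Both wings will be cut near the hinge under brief CO₂, leaving the thorax, legs and halteres untouched. Anesthesia will be equal across groups. Recovered flies will live at 25 °C, at most ten per vial. Deaths and stuck flies will be logged at transfers to fresh food every three days.

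**Replication.** We will run at least three independent cohorts of about 30 flies per genotype, sex and wing condition, increasing this if pilot cohorts differ widely.

**Estimation.** Kaplan–Meier medians will give the following quantities for each cohort, line and sex.

- The primary deficit equals the wingless control median minus the wingless knockdown median.
- The winged deficit is the same difference among intact flies.
- The wing contribution equals the winged deficit minus the primary deficit.

Each will be summarized across cohorts with a confidence interval.

**Cross-check.** We will repeat the crosses with tinC-GAL4, which spares wings, and measure survival and contractility. Agreement with the primary deficit will support a cardiac interpretation. Earlier death with the driver that impairs contraction less will suggest another cause.

**Limitations.** No fixed correction factor will be used, because existing evidence is thin and confined to males. This design neither proves the trapping mechanism nor excludes effects in other tissues expressing the driver.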